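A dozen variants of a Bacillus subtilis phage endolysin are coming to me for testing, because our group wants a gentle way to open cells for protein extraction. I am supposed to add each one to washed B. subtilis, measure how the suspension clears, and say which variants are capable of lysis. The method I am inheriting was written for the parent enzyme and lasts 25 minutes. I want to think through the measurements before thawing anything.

What would a level trace at 25 minutes tell me? It might only mean that lysis has yet to begin. With pneumococci and no reductant, Pal mutants carrying serines in place of non-catalytic cysteines hardly change the turbidity for an hour or more, and then it falls fast. At least one kills about as well as wild type by three hours. Wild-type Pal has no detectable lag at that dose, so a method timed on the parent can miss a working variant.

Why the wait? The enzyme may be slowly penetrating the wall until there are enough cuts to burst the cells. Alternatively, the late fall may partly come from cells weakening in buffer or digesting their own walls. I don't have to settle that, because either explanation calls for enzyme-free cells measured from start to finish.

Hour-long lags aren't established for Bacillus or for this enzyme, so my first task is to check the inherited cutoff. I will follow an apparently inactive variant for three hours next to the enzyme-free cells, keeping our usual dose and buffer. If it drops late to well below them, 25 minutes is too short.

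For the comparison itself, all twelve get equal enzyme concentrations in a single buffer, since changing either can shift the lag. By default, any well that is level at 25 minutes carries on recording, and any well that starts falling is followed until it finishes. Afterwards I will correct for the untreated cells' loss of turbidity and compare the result with the raw curves, in case the correction has distorted the final values. Completed curves get a Boltzmann sigmoid fit, from which I will report the lag and the maximal rate as distinct quantities. Should the group also want killing measured, I will do viable counts against controls incubated equally long.

For wells that never move, I will state the dose and the time over which I saw no lysis. Everything that clears well beyond the control, early or late, goes on the list of working enzymes with its timing attached.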